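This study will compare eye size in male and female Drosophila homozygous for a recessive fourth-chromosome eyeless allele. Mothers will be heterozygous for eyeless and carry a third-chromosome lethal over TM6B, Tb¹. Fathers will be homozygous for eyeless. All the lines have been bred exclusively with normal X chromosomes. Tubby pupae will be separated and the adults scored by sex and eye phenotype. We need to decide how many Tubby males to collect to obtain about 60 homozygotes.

The standard calculation assumes independent assortment, which fails when an X balancer is a hidden X;4 translocation. In FM7-A, Tb¹, the essential X tip sits on an unmarked fourth, so balancer males homozygous for another fourth die. Our Tubby marker, however, is on a third-chromosome balancer, and these lines have never carried an X balancer. Sons therefore receive a complete X whichever fourth they inherit. We will use ordinary Mendelian expectations, with half the Tubby males homozygous, and collect about 120 plus our usual margin for losses.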